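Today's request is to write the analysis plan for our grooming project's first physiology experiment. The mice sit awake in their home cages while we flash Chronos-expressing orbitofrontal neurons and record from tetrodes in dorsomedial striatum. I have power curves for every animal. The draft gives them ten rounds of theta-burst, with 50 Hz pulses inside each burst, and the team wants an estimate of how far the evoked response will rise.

My honest estimate is about zero relative to controls. Theta-burst potentiates in slices and in certain awake circuits, such as thalamus to cingulate, yet it does essentially nothing with our pathway and stimulation site. Neither does 5 Hz. What moves this response is 60 Hz sustained for five minutes, which drives it sharply down. That is no reason to predict depression from our 50 Hz bursts, since they total 400 pulses against 18,000.

The basis for this is narrow, and other labs get varied outcomes, so we should find out on our own rig. I will propose theta-burst, 5 Hz and 60 Hz arms, plus a time-matched arm with test pulses alone. We will probe at 0.2 Hz for half an hour before and after, convert peak-to-peak amplitudes to percent of baseline, and subtract the control arm's change. Each mouse contributes one average to the confidence interval.

If the light evokes spikes and 60 Hz depresses the response, I can take a flat theta-burst trace seriously, though small or delayed effects would remain possible.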